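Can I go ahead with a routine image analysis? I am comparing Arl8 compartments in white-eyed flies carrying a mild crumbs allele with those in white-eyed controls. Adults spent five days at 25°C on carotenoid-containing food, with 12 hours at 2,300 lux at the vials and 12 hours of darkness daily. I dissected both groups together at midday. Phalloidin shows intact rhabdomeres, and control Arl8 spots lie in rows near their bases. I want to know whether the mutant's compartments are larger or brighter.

**Best answer:** Yes, go ahead. This comparison can mislead when flies have been kept in dim light, because the early defect depends on light and dietary vitamin A, probably through rhodopsin turnover. Continuous bright light also hides it by making controls form clusters. Your flies had 2,300-lux days, dark nights and suitable food, and the rows in your controls are the expected pattern. You have no reason to change the housing or start again.

Outline longitudinally oriented ommatidia in the phalloidin channel, using slices at least 1 µm apart. Detect Arl8 spots at least five standard deviations above each region's mean intensity. Average their size and intensity per stack, then divide each value by the control mean from the same experiment. Stacks from one retina are not independent, so combine them before testing the genotype difference.

Take the result as a fair comparison of compartments in intact photoreceptors. If the mutant's spots are larger and brighter, report altered morphology. Showing that degradation is impaired would take a separate assay.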